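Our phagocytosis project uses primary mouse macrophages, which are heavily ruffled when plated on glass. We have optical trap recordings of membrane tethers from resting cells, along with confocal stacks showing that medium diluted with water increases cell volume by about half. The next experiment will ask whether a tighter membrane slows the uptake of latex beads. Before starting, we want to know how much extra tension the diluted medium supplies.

A tether force arises because drawing membrane into a thin tube means bending it, pulling against bilayer tension and separating it from the cortex. Swelling need not make this harder. Ruffles can apparently open at almost constant tension, so a much larger cell may give the same reading.

1. Estimate the area demand, because it sets your expectation. For roughly round cells, A/A₀ = (V/V₀)^(2/3), so 50% more volume needs about 30% more apparent area. If the accessible reserve comfortably covers that, predict an after-to-before force ratio near 1.0, even for cells with low resting tension.

2. Pull tethers from the same cells before and after dilution. This matters most, because volume cannot stand in for force. Measure volume separately at matching times, preferably on the same coating, and include an isotonic sham to reveal handling effects.

3. Choose the smallest change that would matter, and collect enough pairs for the confidence interval to exclude it if nothing changes. Confirm sensitivity with a known perturbation, such as Arp2/3 inhibition in wild-type cells. Nonsignificance alone leaves small or brief rises possible.

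4. Convert force with T = F²/(8π²κ), where κ is bending rigidity. At constant κ, square the force ratio to get the tension ratio. Call this apparent tension, since it includes membrane–cortex adhesion.

5. If you need a rise, try progressively stronger dilutions until force leaves its plateau. Check that the cells remain intact, since damage would confound uptake.

6. Attribute altered uptake to tension only if you measured a tension change. Swelling also affects shape, curvature and solute concentrations, so compare it with an independent deformation such as confinement.

This expectation comes from mildly shocked neutrophil-like cells, where unfolding was inferred, and results from other labs are mixed. Verify it in your macrophages before running the bead assay.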